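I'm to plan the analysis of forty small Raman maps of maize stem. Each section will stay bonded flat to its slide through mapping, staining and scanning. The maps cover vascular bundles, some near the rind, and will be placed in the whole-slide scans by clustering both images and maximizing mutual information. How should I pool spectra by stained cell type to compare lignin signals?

The obvious worry is that the anatomy differs between the two images, but both show one section fixed in place.

I'm less comfortable about choosing a winner from windows of such different composition. If composition can raise the score by itself, the winner may simply have the favoured makeup. Fly gut stem cells come to mind: bigger ones have more convoluted outlines, so a treatment that enlarges them can appear to deform them.

My equivalent of size is the mixture of bare slide and tissue in a window. Mutual information doesn't know what labels mean, so a Raman cluster falling neatly on empty slide earns credit, even with background as its own class. This pulls infrared maps of animal tissue toward edges. For maize I can only suspect it, but it would put spectra in the wrong pools, and more maps wouldn't cure that.

So placement must be settled before pooling. I'll mark background in both images, using unnormalized Raman intensity and near-white scan pixels. Then I'll maximize restricted mutual information, which softly penalizes tissue paired with background and leaves tissue pairings free: MI + m·log(1−α) + b·log(1 + αm/b). Here m and b are the pixel fractions that are background in exactly one image and in both. Starting at α = 0.25, I'll overlay the bundles under each score, which should reveal any drift. I'll pool only from placements with aligned bundles, small m and a stable position for α from 0.2 to 0.4.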